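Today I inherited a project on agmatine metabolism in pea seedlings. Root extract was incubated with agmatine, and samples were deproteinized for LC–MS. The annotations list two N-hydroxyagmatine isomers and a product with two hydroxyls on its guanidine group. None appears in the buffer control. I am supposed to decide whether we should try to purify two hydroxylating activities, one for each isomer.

Before hunting two enzymes, I should ask whether one isomer comes from the dihydroxy product. Dihydroxyarginine can revert to monohydroxy forms unaided, though I can't assume agmatine's counterpart does. Our buffer control never contained that product, so it cannot tell me.

I'll spike freshly deproteinized samples with internal standard and measure each isomer immediately, then after hours, a day and a week at room temperature. If one builds up as the dihydroxy signal fades, it has a nonenzymatic origin, and I'll want independent evidence before assigning it an enzyme.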